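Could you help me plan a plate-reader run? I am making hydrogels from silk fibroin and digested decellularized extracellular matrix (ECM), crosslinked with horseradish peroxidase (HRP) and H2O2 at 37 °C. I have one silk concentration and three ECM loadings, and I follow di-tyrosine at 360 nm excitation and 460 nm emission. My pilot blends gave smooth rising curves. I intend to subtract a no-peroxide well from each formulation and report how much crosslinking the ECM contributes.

Change your controls before you run this. Once HRP and H2O2 are both present, ECM's own fluorescence can fall for roughly ten minutes, and more peroxide deepens the fall. A well without peroxide never undergoes that reaction, and a starting reading comes before it. Subtracting either leaves ECM curves too low, even negative. Your smooth blend curves could be hiding the same loss under the stronger silk signal.

1. Plate silk alone, all three blends, and ECM alone at all three loadings, with identical HRP and peroxide doses. Add ECM without HRP to measure drift.
2. Read just before adding peroxide, immediately afterward, and at least every five minutes. Take the pre-peroxide reading as F(0) if dilution is negligible. Otherwise, take the first reading after addition.
3. Calculate F(t) − F(0) for each silk well to get S(t), and for each blend well to get B(t).
4. Average the reacting ECM-only wells at each loading and find the time of the minimum, tmin. Repeat this for every batch.
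5. For each of those wells, calculate E(t) = F(t) − F(tmin) from tmin onward. Report the drop, D = F(0) − F(tmin), separately. You cannot resolve crosslinking during the dip.
6. Plot each B(t) beside S(t) + E(t).

A blend may exceed that sum because silk lessens the loss or because silk and ECM crosslink with each other. Fluorescence cannot tell you which, so subtracting ECM from a blend does not reliably isolate the silk. Add D to each blend's plateau as a rough check, and call any conclusion that changes unresolved. Test gelation separately, since ECM can brighten without forming a stable gel.

The evidence for this dip is limited, and its size inside blends is unknown. Check its source by varying peroxide in ECM wells with and without HRP. If your ECM shows no dip, ordinary baseline subtraction will do.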